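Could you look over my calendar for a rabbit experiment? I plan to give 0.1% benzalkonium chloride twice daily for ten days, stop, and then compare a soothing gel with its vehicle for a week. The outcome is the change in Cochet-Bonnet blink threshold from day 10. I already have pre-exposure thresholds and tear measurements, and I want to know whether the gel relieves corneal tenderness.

Establish when your rabbits are actually tender before fixing those dates. In guinea pigs receiving 0.2% benzalkonium chloride with scopolamine, day 10 falls in a phase of surface damage and near-anesthesia. Hypersensitivity follows by about day 21 while exposure continues. A change from day 10 could thus mostly reflect the model's own course. The evidence is from one laboratory and may not carry over to your species, dose or withdrawal design.

1. Arrange veterinary checks and stopping rules for ulcers.
2. Run a pilot lasting three weeks or longer, with saline, continued-exposure and withdrawal groups.
3. Every few days, record blinking and eyelid opening, followed by filament thresholds, tear production and slit-lamp findings.
4. Place your baseline where dryness remains, swelling and ulcers have largely gone, and rabbits blink at longer filaments than controls do.
5. Maintain exposure during gel treatment unless the pilot shows that hypersensitivity outlasts withdrawal.

In the main experiment, count it as relief only if thresholds move toward normal relative to concurrent vehicle animals and the corneas look no worse.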